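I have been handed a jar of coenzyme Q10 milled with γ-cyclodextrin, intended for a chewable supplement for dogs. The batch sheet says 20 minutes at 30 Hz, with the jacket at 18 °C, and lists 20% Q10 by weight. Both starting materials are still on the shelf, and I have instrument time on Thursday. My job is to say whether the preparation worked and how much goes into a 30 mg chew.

The natural first move is to run DSC, XRD and FTIR, see the crystal signals fade, and approve 150 mg per chew. But those signals can also fade when the compound is being destroyed. Q10 melts near 50 °C, and the jacket reading says little about conditions where the balls strike. Lipoic acid can lose around two fifths this way. I have no equivalent figure for Q10, which might be fine.

So HPLC comes before Thursday. I will extract three portions beside an unmilled blend, which should return its full content. Intact Q10 divided by powder mass gives my loading, and that loading divided by 0.20, corrected for moisture, gives recovery. Each chew needs 30 mg divided by the measured loading.

A low result sends me to a longer extraction and to rinses of the milling jar and balls, because Q10 could simply be smeared on the steel. If much is still missing, I will compare recoveries from spray-dried and freeze-dried batches. Making bigger chews would also feed the dogs more of any degradation products.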